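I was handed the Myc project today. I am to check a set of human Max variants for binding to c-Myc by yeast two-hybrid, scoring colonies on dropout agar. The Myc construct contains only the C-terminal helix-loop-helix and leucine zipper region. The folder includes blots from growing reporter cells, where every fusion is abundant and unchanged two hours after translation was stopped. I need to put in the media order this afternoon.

Myc makes me think of turnover. If the proteasome were clearing a partner within minutes, I could miss real binding, and I would want MG-132 plus a trace of SDS in the agar. However, this construct lacks Myc's N-terminal phosphodegron, and the blots show that all the fusions are long-lived in growing yeast. An inhibitor has nothing to rescue here. I'll order ordinary dropout plates, spot tenfold dilutions alongside positive and negative controls, and read them after three days at 30°C, checking for equal growth without reporter selection.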